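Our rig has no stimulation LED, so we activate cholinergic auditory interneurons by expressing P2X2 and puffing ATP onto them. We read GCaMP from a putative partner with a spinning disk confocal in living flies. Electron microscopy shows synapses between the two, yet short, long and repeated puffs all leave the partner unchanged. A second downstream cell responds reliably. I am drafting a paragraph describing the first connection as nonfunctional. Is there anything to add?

"Nonfunctional" could mislabel a working pathway that the brain is inhibiting, a risk with ATP just as with light. Add 150 µM picrotoxin and 50 µM CGP54626 to the bath, wait 15 minutes, and repeat your puffs while imaging the dendrites at the contact. Also test the mixture with 300 µM picrotoxin, since these doses have little validation across circuits. Blocking inhibition releases spontaneous events, so give flies lacking P2X2 identical drugs and puffs, and count only puff-locked responses absent from them. Report the saline result alongside, and describe persistent silence as inconclusive.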